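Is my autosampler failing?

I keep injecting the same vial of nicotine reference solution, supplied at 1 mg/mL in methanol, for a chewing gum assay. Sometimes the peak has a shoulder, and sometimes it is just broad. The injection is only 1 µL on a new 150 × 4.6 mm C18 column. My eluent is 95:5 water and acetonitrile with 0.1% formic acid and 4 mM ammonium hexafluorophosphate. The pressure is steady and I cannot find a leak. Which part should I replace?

Bring the hexafluorophosphate up to 20 mM in the aqueous component and re-equilibrate before replacing anything. That chaotropic counterion is what holds protonated nicotine on C18. When it is scarce, a microliter of methanolic standard can be enough to give a different peak shape every time. You are injecting less than a thousandth of the void volume, but the familiar volume allowances are too generous for this kind of separation.

Next, make your working solutions in eluent, particularly if you plan larger injections. Should your procedure lock in both the salt and the methanol, try 0.5 µL instead. Extra salt will lengthen retention, which you can offset with a little more acetonitrile or a warmer oven.

Confirm the cure by stacking about six traces of your top standard, injected exactly as you intend to run it. Shoulders, width and tailing matter as much as area. If variation persists, inject equal masses in methanol and eluent, then the same mass in different volumes, to separate solvent trouble from overload. Neither the mechanism nor the lowest reliable salt concentration is settled, so your own repeats decide.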